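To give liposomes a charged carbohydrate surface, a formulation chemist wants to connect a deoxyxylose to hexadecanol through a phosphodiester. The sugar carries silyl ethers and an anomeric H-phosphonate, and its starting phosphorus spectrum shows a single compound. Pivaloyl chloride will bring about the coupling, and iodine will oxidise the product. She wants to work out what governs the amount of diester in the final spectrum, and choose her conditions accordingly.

The conditions follow from how that signal arises.

1. Pivaloyl chloride converts the H-phosphonate into a mixed anhydride. Alcohol attack at phosphorus, followed by oxidation, produces the diester seen near −2 ppm.
2. Activation also creates a good leaving group at the anomeric carbon. Silylated deoxy sugars tolerate positive charge there comparatively well, which eases substitution.
3. Pyridine, the conventional solvent, is a nucleophile that vastly outnumbers the alcohol. An N-glycosyl pyridinium salt can therefore become a major by-product. Lacking phosphorus, that cation gives no ³¹P signal.
4. Methyl groups beside the nitrogen obstruct attack at carbon while preserving basicity. Hence she should couple in 2,6-lutidine, using 4–5 equivalents of alcohol and 4.5 of pivaloyl chloride.
5. Coupling is slower in this solvent, so she should follow it by ³¹P NMR for roughly a day.
6. Iodine activates phosphorus again, so its 1.5 equivalents must go in as a solution in 50:1 lutidine/water, for an hour at 0 °C.

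About 40% is a reasonable yield to expect. The argument is plausible but untested for her sugar, so she should verify that the anomeric proton retains its 6–7.5 Hz phosphorus coupling.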